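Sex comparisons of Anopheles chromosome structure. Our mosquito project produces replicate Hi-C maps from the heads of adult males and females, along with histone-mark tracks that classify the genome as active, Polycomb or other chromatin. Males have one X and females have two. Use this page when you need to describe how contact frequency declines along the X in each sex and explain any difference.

1. Confirm that homologs pair in your tissue, for example by DNA FISH. If they normally stay apart, the reasoning below does not apply.
2. Reduce raw cis counts to the same coverage for every compared region. Balance chromosomes individually without the first two diagonals. This removes depth differences only.
3. Using 25 kb bins, find the median contact P at each separation s. Fit log P = a + b log s over the linear range, trying 50–375 kb first, so that curvature does not distort b.
4. Compare the male X-minus-autosome slope with the female value and with differences between autosomes. Repeat across replicates and normalizations, because the shift may be only around 0.1.
5. Build a pairing control, which matters most for interpretation. Use self-avoiding, semiflexible chains of state-labelled 10 kb beads. Borrow the Drosophila starting values of 105 nm beads, 1.5 kT bending rigidity, −0.1 kT same-state contact energy and 0.009 bp/nm³.
6. Start paired copies together, tethering about 100% of active, 75% of Polycomb and 50% of other beads, unless you have mosquito estimates. Start unpaired copies apart without tethers. Change nothing else, so that only pairing differs.
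7. Run fresh dynamics for each condition. A chain without its partner appears to bend more freely, gaining relative mid- and long-range contacts and a shallower curve. Deleting inter-homolog contacts from the paired run would miss this refolding and steepen the curve.
8. Collect a few hundred trajectories, score contacts within 160 nm and fit as above, so that the slopes are comparable. Unpaired b minus paired b estimates the pairing contribution.
9. Break both datasets down by state. Active chromatin decays slowly even when paired, so flattening in inactive regions is the more useful check. Make that check, since the prediction depends on one Drosophila model in which flexibility was inferred.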